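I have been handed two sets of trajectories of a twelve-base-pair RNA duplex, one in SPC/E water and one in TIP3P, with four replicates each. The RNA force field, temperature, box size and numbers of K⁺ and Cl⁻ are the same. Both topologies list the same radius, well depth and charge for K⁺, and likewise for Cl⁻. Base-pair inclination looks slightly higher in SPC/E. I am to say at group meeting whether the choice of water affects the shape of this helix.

Water models usually come with their own fitted ion parameters, so changing the water normally changes the ions too. In a common family, the K⁺ paired with SPC/E binds more at the major groove and phosphates, and that is probably the main reason for the higher inclination. If these runs had been built that way, I would exchange the ion sets between the waters and count bound cations before crediting the solvent.

Here, though, both topologies contain identical ion parameters. Water is the only input that changed, so there is nothing to exchange. Even a difference in K⁺ binding would be a consequence of the water model.

I can make the ordinary comparison. I will discard equilibration, leave out the two pairs at each end because they fray, and average inclination within each replicate. Then I will subtract the TIP3P mean from the SPC/E mean and take a confidence interval from the replicate spread. If it excludes zero, I will report a water-model effect for this RNA force field and ion set.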